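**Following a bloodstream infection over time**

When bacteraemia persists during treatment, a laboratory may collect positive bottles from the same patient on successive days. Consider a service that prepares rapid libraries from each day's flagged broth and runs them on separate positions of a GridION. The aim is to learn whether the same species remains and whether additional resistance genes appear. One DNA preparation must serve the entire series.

Incubation has already done most of the enrichment, leaving DNA that is roughly two-thirds microbial. Host depletion, although customary for clinical specimens, can thus add only about 60% more useful sequence, whichever instrument holds the flow cell. It may also yield impure material that ends a run early. Each bottle is therefore extracted without pretreatment, using a kit that removes inhibitors. Extracts with A260/230 below 2.2 are purified with 1.8 volumes of AMPure XP beads and retested, and human sequence is excluded during analysis. Experience across bottle types is limited, so pore survival should first be checked locally.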